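Ten minutes with a little biotin lets the enzyme UltraID tag neighbouring proteins in a cell line. In primary T cells, that pulse can leave no detectable mark, possibly because the cells' own enzymes compete for biotin. Ten times as much, supplied for hours, reveals the labelling.

Embryonic neurons offer a similar surprise. Stripes of a guidance protein that repel one population can leave another scattered evenly, probably because it receives too little signal to stop. With fivefold more protein, it gathers on the stripes. Each time, an amount chosen for the easy case makes a lesser response look like none.

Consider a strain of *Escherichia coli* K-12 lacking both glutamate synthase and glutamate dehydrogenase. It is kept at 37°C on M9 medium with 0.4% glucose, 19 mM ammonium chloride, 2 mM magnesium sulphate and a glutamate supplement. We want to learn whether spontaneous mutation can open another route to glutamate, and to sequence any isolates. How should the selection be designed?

Merely leaving out glutamate would carry over an amount chosen for the easy case. M9's ammonium, like the brief pulse or the dilute stripe, suffices for an efficient system. An enzyme recruited from another job corresponds to the T cell or the indifferent neuron, and may need much more. We could then declare an accessible route impossible. For this strain that is a suspicion, although *Bacillus subtilis* lacking glutamate synthase does behave this way, yielding suppressors readily at 134 mM ammonium sulphate but not at 25 mM.

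A new bypass may appear only with substrate far above the standard level, so vary it in the first experiment. Prepare glutamate-free plates with about 19, 50, 100 and 250 mM ammonium chloride, going only as high as the wild type tolerates. Spread about 10⁷ washed cells per plate and incubate for at least eight days. Include standard plates osmotically matched to the highest level. If ammonium is the obstacle, colonies should appear on the richer plates and not on these controls. Complete this series before increasing cell numbers.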